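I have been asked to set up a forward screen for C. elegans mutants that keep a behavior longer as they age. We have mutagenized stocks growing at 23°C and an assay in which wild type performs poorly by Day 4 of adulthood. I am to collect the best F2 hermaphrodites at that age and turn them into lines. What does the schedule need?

A winner is useless to me unless it breeds. By Day 4 its self-sperm will be mostly gone, so I need young males. My instinct is also to ban FUdR, since it stops eggs hatching. But a brief early pulse, then withdrawal, can give more late offspring than mating alone, so that ban could cost me mutants.

I will bleach the F1, grow the F2 eggs without drug, and apply 25 µM FUdR from 48 to 72 hours after egg preparation. Then I must wash the worms onto seeded, drug-free plates. At 144 hours I will select without azide and mate the winners with unmutagenized Day 1 males. Crossing hides recessive alleles, so I will repeat the pulse and selection on their F2.

The evidence is thin and the mechanism unknown. I will first try pulsed and untreated wild type, with and without males on Day 4, counting viable offspring per mother and the fraction that breed. Those counts will tell me how many winners to collect.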